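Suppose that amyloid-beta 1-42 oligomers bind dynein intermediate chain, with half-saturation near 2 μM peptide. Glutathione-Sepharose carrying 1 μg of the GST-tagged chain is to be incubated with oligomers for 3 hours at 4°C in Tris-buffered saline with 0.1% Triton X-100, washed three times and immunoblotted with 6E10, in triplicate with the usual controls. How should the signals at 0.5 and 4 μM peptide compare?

For simple saturable binding, occupancy is the peptide concentration divided by that concentration plus 2 μM. This gives 0.20 at 0.5 μM and 0.67 at 4 μM. One microgram of a roughly 100 kDa fusion is about 10 pmol, or 20 nM in an assumed 500 μl, so the bait should not greatly deplete the peptide.

Amyloid-beta could stick to GST, Sepharose or the tube, or form aggregates that sediment with the beads. Such background would tend to keep rising with concentration, pushing the ratio towards eightfold or beyond. It would have to be a substantial fraction of the specific signal to alter the interpretation. Soluble oligomers do not pellet in a brief bead spin, three cold hours at these concentrations allow little fibril growth, and detergent and washing reduce adsorption. The usual GST-only and bead-only controls measure what remains at each concentration.

Triton itself deserves consideration, since 0.1% is above its critical micelle concentration and micelles can associate with amphipathic peptide or shift oligomer sizes. However, it is a mild, nonionic detergent that preformed amyloid-beta 1-42 oligomers generally tolerate, and it is identical in both tubes. It would have to sequester or dismantle much of the binding species to change the comparison, which is unlikely. Tris and salt pose no particular difficulty, and washing should remove a similar fraction of bound material at both concentrations.

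Finally, SDS sample buffer can redistribute oligomers among bands, so a single band could misrepresent recovery. The N-terminal epitope of 6E10 is present in all these species, and summing the amyloid-beta signal down each lane largely removes the problem.

The 4 μM signal should therefore be roughly three times the 0.5 μM signal, nominally 3.3-fold, after subtracting the matched GST control and staying within the blot's linear range. That is well short of the eightfold increase in input, as expected for binding that is approaching saturation.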